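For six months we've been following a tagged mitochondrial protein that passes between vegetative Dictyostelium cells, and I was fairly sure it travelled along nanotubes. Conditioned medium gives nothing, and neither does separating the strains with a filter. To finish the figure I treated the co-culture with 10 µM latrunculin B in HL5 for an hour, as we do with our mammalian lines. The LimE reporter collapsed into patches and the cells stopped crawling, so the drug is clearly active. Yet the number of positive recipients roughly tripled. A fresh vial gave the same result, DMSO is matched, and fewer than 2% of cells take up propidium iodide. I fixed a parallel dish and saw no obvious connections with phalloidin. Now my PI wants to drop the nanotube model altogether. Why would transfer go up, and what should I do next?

My best bet is that you made more nanotubes, so I wouldn't drop the model yet. Latrunculin B often suppresses mammalian tubes, but at this dose it induces them in vegetative Dictyostelium. They can contain mitochondria and may be supported by microtubules. Phalloidin would miss actin-poor tubes, which fixation often breaks anyway. Your results support contact-dependent transfer, but don't yet identify the route.

I would test these explanations in order:

1. Induced tubes carry cargo. Image live with a membrane marker, taking fast, gentle z-stacks before treatment, during it and 30 minutes after washout. Count connections and look for cargo moving along them. Include tagged tubulin if you can. To suppress tubes, use 50 µM cytochalasin D, alone and with latrunculin, matching DMSO. Check that tubes disappear and whether transfer falls.
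2. Stalled cells simply touch for longer. Measure contact times in those movies and repeat at lower density. Transfer only at broad contacts would argue against tubes.
3. Clumps or attached donor fragments are scoring as recipients. Pipette thoroughly, gate singlets if using flow, and confirm that the signal is internal. Mixing separately treated strains just before readout should give almost no positives.
4. Cells are fusing. Look for cells carrying both strains' nuclear markers.

Do the live imaging, cytochalasin arms and last-minute mixing control first. Cytochalasin also impairs engulfment and motility, so a drop in transfer alone won't prove the route. If tubes appear, a 1 to 10 µM latrunculin titration will show whether their number tracks transfer. If cargo only crosses without them, your PI has a case.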